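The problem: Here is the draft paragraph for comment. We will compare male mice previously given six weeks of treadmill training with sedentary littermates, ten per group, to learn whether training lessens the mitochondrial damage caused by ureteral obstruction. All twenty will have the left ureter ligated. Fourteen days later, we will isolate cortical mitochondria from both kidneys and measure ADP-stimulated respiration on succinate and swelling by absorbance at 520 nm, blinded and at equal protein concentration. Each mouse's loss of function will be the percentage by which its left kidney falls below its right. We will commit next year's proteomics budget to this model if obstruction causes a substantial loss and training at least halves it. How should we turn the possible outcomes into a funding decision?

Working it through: The decision rests on a left-to-right ratio, so let us see what could move it besides protection. Littermates and blinding deal with background and observer bias, and both groups undergo the same surgery. Fibrotic kidneys may yield dirtier mitochondrial pellets, lowering respiration per milligram. That complicates the mechanism, but a training effect arising that way would probably still reflect preserved tissue. If training simply scaled up respiration in both kidneys, the ratio would cancel it.

That cancellation assumes the right kidney shows what the left would have been without ligation. Yet tying one ureter makes the other kidney take over filtration, and by fourteen days it has grown and adapted metabolically. Its mitochondria may be boosted or stressed, and training could alter that response. Since all twenty mice are ligated, nothing in the draft would reveal this.

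Could it be large enough to change the decision? Suppose, purely for illustration, that normal respiration is 100 and obstructed kidneys fall to 70 in both groups. If the right kidney rises to 140 in sedentary mice and sits at 90 in trained mice, the losses are 50% and 22%. You would fund the project although the obstructed kidneys were identical. Conversely, a training benefit to the overworked right kidney could hide real protection on the left. Swelling uses the same reference, so it offers no independent check.

Comparing left kidneys directly avoids that denominator, but cannot separate less damage from a higher starting level after training. I cannot say that training will alter compensation, but I am confident that this design cannot exclude it. I would add trained and sedentary sham-operated groups, ideally ten each, and calculate loss against the left kidneys of the matching shams, with respiration as the deciding measure.

Commit the budget if sedentary mice show a substantial loss against their shams and training at least halves it, with an interval that clearly excludes no protection. Decline if the injury is small or protection clearly falls short, and defer if the estimate is too imprecise. A halving seen only against the right kidney should not release the money.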